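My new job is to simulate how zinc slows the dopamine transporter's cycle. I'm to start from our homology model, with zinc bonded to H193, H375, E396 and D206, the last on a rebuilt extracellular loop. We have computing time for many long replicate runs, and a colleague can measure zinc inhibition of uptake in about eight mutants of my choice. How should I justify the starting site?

Thin sampling is the standard objection, but our allocation allows plenty of repeats. What bothers me is that a guessed geometry would be validated by swapping parts and watching overall function. A swapped-in part isn't neutral. It can exert forces or form attachments that the original never did, so finding some swap that matters says little about the guess.

I can see how this would go. D206A comes back unchanged, I ask for lysine and cysteine, the IC50 rises severalfold, and I keep the bond. Then every trajectory holds the loop against zinc because I told it to, and I describe a mechanism built on a tether that probably doesn't exist. That mutant pattern can occur at D206, for unestablished reasons, although cryo-EM places the residue nearly 15 Å from zinc. The structure shows just one state and other groups' findings are mixed, so I need to check for myself.

I'll decide now that a silent alanine counts against the bond, without being final, and that modest lysine or cysteine effects can't win it back. First I'll measure the zinc distances of D206 and its competitor D191 in the available structures. I'll request matching substitutions at both, plus an essential-ligand mutant for background, all checked for surface expression and titrated beside wild type from submicromolar to millimolar zinc. My first runs will have no imposed zinc bonds. Even stability there won't prove coordination, so the production site will follow the zinc-bound structure wherever it contradicts our loop.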